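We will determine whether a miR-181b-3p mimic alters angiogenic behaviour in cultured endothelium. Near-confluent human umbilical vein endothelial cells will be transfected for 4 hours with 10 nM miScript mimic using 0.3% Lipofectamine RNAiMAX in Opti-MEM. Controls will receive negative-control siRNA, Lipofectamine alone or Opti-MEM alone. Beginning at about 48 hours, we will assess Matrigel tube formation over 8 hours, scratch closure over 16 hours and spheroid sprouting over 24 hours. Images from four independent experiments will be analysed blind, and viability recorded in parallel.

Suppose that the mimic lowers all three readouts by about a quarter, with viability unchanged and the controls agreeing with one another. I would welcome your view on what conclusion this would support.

The main question is whether a fall of about a quarter could simply reflect cells made unwell by transfection, since that would depress all three assays together. If the lipid were responsible, Lipofectamine alone should differ from Opti-MEM. If introducing a small RNA duplex were responsible, the negative-control siRNA should differ from both. The controls agree, viability is unchanged and 10 nM is a modest dose, so general toxicity is not a persuasive explanation.

Slower proliferation could contribute to scratch closure over 16 hours, but these cells take roughly a day or more to double. Tube formation over 8 hours depends mainly on attachment, movement and rearrangement, so reduced division during the assays is unlikely to account for the whole pattern. The timing is also suitable, because mimics generally remain active for several days and the measurements finish at about 72 hours.

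The assays examine overlapping but distinct behaviours, namely network assembly, migration and three-dimensional sprouting. Agreement among them, across four independent experiments analysed blind, is more convincing than a change in any one.

Provided the reduction is consistent between experiments, the result would support the conclusion that the miR-181b-3p mimic moderately inhibits angiogenic behaviour in cultured human umbilical vein endothelial cells, reducing tube formation, scratch closure and sprouting by about 25% without a detectable loss of viability.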